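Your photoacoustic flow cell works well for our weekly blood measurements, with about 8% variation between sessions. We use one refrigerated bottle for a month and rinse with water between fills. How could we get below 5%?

My best bet is that the blood is changing in the bottle. Over a month, red cells change shape and leak hemoglobin, methemoglobin accumulates, and each opening alters oxygenation. I would use blood less than a week old and match its hemoglobin concentration each time, since batches differ. If you need a single batch, split it aseptically into single-use tubes on arrival and refrigerate them. That stops repeated warming and contamination, though not aging. Mix by gentle inversion for about five minutes before sampling, and aerate each sample the same way unless you work near 800 nm, where oxygenation matters little.

The water rinse is the next suspect, because leftover water dilutes the blood and bursts cells. In concentrated blood, near-infrared amplitude can fall roughly 1% for each percent of cells lysed, even with total hemoglobin unchanged. Rinse with saline or PBS instead, then discard the first three cell volumes of blood. At the end of each session, use an enzymatic cleaner to remove protein film and rinse thoroughly.

Temperature also matters, since the signal from blood changes by a few percent per degree near room temperature. Hold the sample and coupling bath within about 0.5 °C of the same value every week. Warm up the laser for 20 to 30 minutes, normalize to pulse energy, and keep the flow rate and time from filling to reading constant.

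To find which matters most, plot your existing results against bottle age. A trend that resets with each bottle points to storage. Next session, measure five separate fills, with a stable dye or diluted India ink before and after. Scatter between fills implicates rinsing, mixing or bubbles, while a reference that moves with the blood from week to week implicates temperature, alignment or the laser. Spin down blood from the bottle and the outlet, and measure supernatant hemoglobin. Lysis below about 1% is unlikely to explain your variation.

If you are still above 5%, report blood relative to that reference. If you only need a repeatable absorber and intact cells are unimportant, single-use aliquots of clarified hemolysate stored at −80 °C remove most of the aging problem. Set a new baseline if you switch, since hemolysate may read lower than intact blood.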